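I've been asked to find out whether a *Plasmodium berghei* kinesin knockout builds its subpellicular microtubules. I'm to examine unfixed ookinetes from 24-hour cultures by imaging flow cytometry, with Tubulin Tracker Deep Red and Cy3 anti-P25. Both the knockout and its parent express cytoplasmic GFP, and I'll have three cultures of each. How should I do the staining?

Bleed-through from GFP comes to mind first, but its emission is far from deep red. What matters more is that I'd be inferring absence from a reagent that must travel in from outside. Anything blocking the way gives the same result as a missing target. Chromosome mappers meet this when MboI digests thick fixed sections poorly: the DNA is there, but the enzyme possibly can't diffuse to it.

For me, the dye is the enzyme and the ookinete is the thick section. Although it is sold as permeant and labels 4-hour zygotes, Tubulin Tracker can leave intact 24-hour ookinetes essentially unstained. I could blame the knockout for dark cells, or miss a real defect because both lines are dark. Other groups don't all agree, so I'll check the parent first.

I'll set one aliquot aside, treat another with 250 µg/mL lysophosphatidylcholine for 2 minutes, and wash. Both get dye at 1:2000 plus antibody for 45 minutes at room temperature. If access is the problem, some treated cells should gain peripheral staining. If very few do, I'll vary dose and time, keeping the mildest combination that gives signal and preserves shape.

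Then I'll process both lines together, gate without using tubulin signal, record the fractions labeled, and compare only labeled cells. Any apparent defect goes to fixed-cell immunofluorescence before I believe it.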